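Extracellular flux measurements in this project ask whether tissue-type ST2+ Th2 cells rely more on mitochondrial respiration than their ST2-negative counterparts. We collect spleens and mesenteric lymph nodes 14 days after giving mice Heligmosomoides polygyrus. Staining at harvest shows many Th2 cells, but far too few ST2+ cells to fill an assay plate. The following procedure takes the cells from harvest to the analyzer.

1. Keep anti-CD3/CD28 out of the production wells. Routine Th2 expansion relies on it, but in infection-primed cells it reduces both the proportion and total of ST2+ cells. Adding IL-33 only slightly offsets this loss.
2. Dispense 1.2 mL of total CD4+ cells at 0.5 million/mL into uncoated 12-well plates. Use RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Preselecting for ST2 would discard useful precursors.
3. Add human IL-2 to 100 U/mL and mouse IL-33 to 25 ng/mL to provide growth and tissue signals. Polarization happened in vivo, so omit IL-4 and anti-IFN-γ.
4. If numbers are limiting, supplement with IL-25 plus TSLP, each at 25 ng/mL. They help only as a pair, and the resulting cells are less well characterized.
5. Incubate for five days with normal arginine and no rapamycin or polyamine synthesis inhibitors, since disturbing these pathways impairs development.
6. Verify identity by comparing GATA3+ST2+FOXP3− counts and secreted amphiregulin with IL-2-only and anti-CD3/CD28 controls.
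7. Sort ST2+ and ST2-negative cells, substituting TSLP receptor for GATA3 staining to keep them alive. Unsorted wells would report the respiration of a mixture.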